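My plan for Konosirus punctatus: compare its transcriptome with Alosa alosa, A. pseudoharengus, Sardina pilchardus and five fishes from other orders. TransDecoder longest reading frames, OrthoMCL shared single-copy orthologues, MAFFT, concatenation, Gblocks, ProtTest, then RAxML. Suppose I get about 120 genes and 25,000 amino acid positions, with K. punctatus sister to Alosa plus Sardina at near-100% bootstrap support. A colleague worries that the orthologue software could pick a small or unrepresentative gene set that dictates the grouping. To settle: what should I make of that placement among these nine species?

I'll start with how much information survives. A set of 120 genes is roughly half a percent of a fish's coding genes, but that attrition is understandable. Each must be present and single-copy in all nine species, and uncollapsed transcript isoforms can make a gene look duplicated. Still, 25,000 positions is plenty for a tree with only six internal branches. If the branch uniting Alosa and Sardina carries, as a rough guess, 0.005 to 0.01 substitutions per site, I get 125 to 250 changes along it. Chance matches favoring either alternative would more plausibly number in the tens, and conserved proteins should be far from saturation among these relatives.

Could the selection itself dictate the grouping? OrthoMCL clusters by similarity without consulting a tree, and the filtering favors conserved, widely expressed genes. That shortens branches but gives no evident preference to one arrangement of these species. Hidden paralogues from the teleost genome duplication could slip through, and a few badly mismatched genes can sway a concatenation despite high bootstrap support. However, they would have to agree in direction and outweigh the remaining genes. That seems unlikely here, especially as the result matches the accepted closeness of Alosa and Sardina, with Konosirus in the separate gizzard shad lineage. Individual gene trees would be a cheap way to show my colleague how widely the support is spread.

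What does run short is taxon sampling. The five distant fishes root the group, but none tests which clupeiform is closest to K. punctatus. That limits the scope of the claim without undermining it.

I would accept the placement as well supported among these nine species: Alosa and Sardina are closer to each other than either is to K. punctatus, which is their sister in this sample. Identifying its nearest relatives overall would require other gizzard shads and additional clupeiforms.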